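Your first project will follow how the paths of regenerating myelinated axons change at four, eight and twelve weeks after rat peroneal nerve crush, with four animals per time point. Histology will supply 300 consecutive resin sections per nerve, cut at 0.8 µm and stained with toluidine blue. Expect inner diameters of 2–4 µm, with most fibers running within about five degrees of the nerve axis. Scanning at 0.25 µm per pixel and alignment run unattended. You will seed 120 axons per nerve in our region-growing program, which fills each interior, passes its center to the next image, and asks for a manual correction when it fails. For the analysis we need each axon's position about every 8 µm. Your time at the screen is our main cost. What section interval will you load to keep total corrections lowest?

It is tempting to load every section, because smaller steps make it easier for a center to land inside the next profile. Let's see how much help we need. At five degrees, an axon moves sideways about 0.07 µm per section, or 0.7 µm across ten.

That is less than our smallest radius of 1 µm, but does a fiber's overall direction tell us where its next profile will be? A fiber can average five degrees while bending or narrowing locally, and an interior eight pixels wide leaves little room for either. Our estimate assumes those departures are negligible, and nobody has tested that.

We also pay for using more images, since each is another chance for a fill to fail. Geometry alone would therefore encourage us to skip, and it took experimental measurement to show that the balance goes the other way. With axons this small, dropping alternate sections more than doubles the chance of a stop at each step, giving about a third more corrections in total. Dropping two in three is no better. That knowledge covers only modest gaps and limited material, but it gives us no reason to trust an 8 µm jump.

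We will load all 300 sections at 0.8 µm and thin the coordinates to 8 µm afterward. On a short stretch of the first nerve, we should count total stops for the same axons using every section, every second and every third, which will show whether our program behaves differently.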